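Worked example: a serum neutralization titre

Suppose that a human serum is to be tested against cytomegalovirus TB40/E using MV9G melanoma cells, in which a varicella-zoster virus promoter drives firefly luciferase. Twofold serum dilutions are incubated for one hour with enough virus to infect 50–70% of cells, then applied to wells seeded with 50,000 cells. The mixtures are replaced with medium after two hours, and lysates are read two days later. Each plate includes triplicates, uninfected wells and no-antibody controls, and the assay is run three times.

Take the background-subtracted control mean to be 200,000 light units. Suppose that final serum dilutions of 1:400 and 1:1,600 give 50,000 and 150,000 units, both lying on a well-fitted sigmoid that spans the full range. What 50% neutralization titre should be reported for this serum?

Let's first convert the readings. We have 25% of control at 1:400 and 75% at 1:1,600. These sit symmetrically around 50%, so on a log dilution axis we take their geometric mean, which is 800.

Now we ask whether light tracks infection. The promoter is borrowed, but it responds to cytomegalovirus immediate early proteins, and we have the same virus, cells and timing in every well, so its strength cancels. Multiple hits don't cancel perfectly. At 60% infection we have about 0.9 infectious units per cell, and if extra hits add no light, halving the signal requires neutralizing about 61% of the virus. With this slope, that shifts the titre roughly 1.3-fold, which is less than one dilution step.

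We also have human serum in the test wells that the controls lack. Near the midpoint it is only about 0.1%, and it is removed after two hours, so an appreciable direct effect on luciferase two days later is unlikely. Any varicella-zoster antibodies have no target, since only that virus's promoter is present.

We should report a 50% neutralization titre of about 800, meaning a final serum dilution of 1:800 in this reporter assay.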